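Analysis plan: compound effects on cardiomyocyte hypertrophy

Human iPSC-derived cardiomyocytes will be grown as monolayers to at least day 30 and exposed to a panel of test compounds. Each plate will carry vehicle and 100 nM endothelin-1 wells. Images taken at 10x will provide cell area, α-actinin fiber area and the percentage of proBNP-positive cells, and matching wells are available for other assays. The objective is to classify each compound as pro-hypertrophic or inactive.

The primary endpoints will be NPPA and NPPB mRNA, measured by qPCR for every compound regardless of its images. In these cells, both morphology and proBNP staining can miss two- to fivefold transcript increases, so confirming only imaging hits would leave false negatives uncorrected.

Exposure will last 24 hours, serum-free, at nontoxic doses. Bryostatin-1 at 10 nM will be added as a moderate control. ΔCq will be target Cq minus the mean of ACTB and 18S, and fold change will be 2^−(ΔCq treated − ΔCq vehicle). Technical replicates will be averaged, with four independent differentiations as the statistical units.

The provisional threshold of 1.5-fold is unvalidated and will be revised against vehicle variability. Either gene can establish a hit. An inactive call requires that both controls respond and both genes' upper confidence limits lie below threshold. Ambiguous compounds will be retested.

Plate acceptance will not require enlargement, because even endothelin-1 can leave cell area unchanged. Since evidence across lines is limited, a pilot will check imaging against both controls. Hits will be reported as hypertrophy-associated signaling.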